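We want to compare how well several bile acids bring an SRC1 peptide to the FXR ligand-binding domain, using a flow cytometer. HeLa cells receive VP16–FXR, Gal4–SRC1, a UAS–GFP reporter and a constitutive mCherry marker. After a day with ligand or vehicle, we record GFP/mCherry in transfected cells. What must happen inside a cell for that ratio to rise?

Ligand binding, coactivator binding and dimerization with RXR are coupled in FXR. GFP reports assembled complexes, and Gal4 only anchors them to DNA. If overexpressed FXR outnumbers endogenous RXR, much of it lacks a partner, so an active ligand can leave GFP unchanged.

It follows that you should cotransfect RXRα carrying neither Gal4 nor VP16. Titrate from zero at constant total DNA, dividing GFP/mCherry with ligand by its vehicle value for each mix. Keep the lowest dose that responds clearly and reproducibly. The shortage explanation is unproven, so this titration decides whether your cells need the addition.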